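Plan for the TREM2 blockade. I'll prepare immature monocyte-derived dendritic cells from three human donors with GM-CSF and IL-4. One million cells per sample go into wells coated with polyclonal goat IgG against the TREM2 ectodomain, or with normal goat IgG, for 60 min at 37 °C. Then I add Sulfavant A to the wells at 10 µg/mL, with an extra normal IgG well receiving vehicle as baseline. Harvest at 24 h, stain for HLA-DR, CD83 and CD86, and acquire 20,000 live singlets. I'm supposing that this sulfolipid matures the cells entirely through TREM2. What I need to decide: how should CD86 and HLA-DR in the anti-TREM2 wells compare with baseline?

If Sulfavant A acts entirely through TREM2, a complete and silent blockade would leave CD86 and HLA-DR at baseline. That prediction requires the antibody to occupy the receptor without triggering it.

TREM2, however, signals through DAP12 when clustered, and a polyclonal IgG immobilised on plastic is an efficient clustering surface. Coating is a standard way to stimulate this receptor, and TREM2 ligation in monocyte-derived dendritic cells drives partial maturation, including increased CD86 and MHC class II. The effect could rival that of the sulfolipid, since it begins an hour earlier and the cells remain on the antibody throughout. Normal goat IgG controls for Fc receptor engagement but cannot reveal this agonism.

Coated antibody also reaches mainly the underside of each cell. Receptors elsewhere may remain available to Sulfavant A, which would push the markers in the same direction.

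CD86 and HLA-DR in the anti-TREM2 wells should therefore be above baseline, possibly as high as with Sulfavant A on normal IgG, even if the hypothesis is correct. That result would not show TREM2 independence. Adding an anti-TREM2-coated well with vehicle would measure the antibody's own effect. Testing dependence requires TREM2 knockdown or knockout, or a soluble antagonist such as a blocking Fab shown to be inactive alone, each with and without Sulfavant A.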